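Putting an agent in place has effects that are easily credited to its special property. Today's reading offered two examples.

Streptomyces given a second antibiotic gene cluster can make more antibiotic, but so can cells with their only copy moved to that spot, possibly a better site for expression. Agreement among clones cannot separate the explanations.

Plant stems shaken with a chromosome-doubling drug yield doubled shoots, but drug-free shaking can yield some too, perhaps through stress. Counting more treated shoots would never reveal which share belongs to the drug.

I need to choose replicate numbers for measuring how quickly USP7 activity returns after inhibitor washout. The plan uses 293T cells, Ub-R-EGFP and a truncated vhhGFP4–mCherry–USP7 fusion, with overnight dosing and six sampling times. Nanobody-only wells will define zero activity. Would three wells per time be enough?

My zero removes the whole enzyme, so any effect of stationing it there inflates my expected range. Tethering is my integration site, or my shaking, and replication won't remove its contribution. I'd be budgeting for a large recovery from a dip that hardly occurs, and might decide that the drug never acted.

Tightly tethered USP7 keeps this reporter almost fully stable without catalysis, possibly by shielding it, and sits above the nanobody-only level. So the construct comes first. I'll weaken vhhGFP4 with R35Q, use dead USP7 on that tether as zero, and confirm that overnight FT671 lowers EGFP. Then I'll calculate replicates from the active-to-dead gap and its well-to-well scatter.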